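Anyone measuring antibody binding would assume that the signal displaced by excess unlabelled antibody came from its receptor. Yet with fragments carrying a cell-penetrating peptide, the competitor can also displace signal from cells lacking the receptor, possibly by disrupting nonspecific contacts. Subtraction credits the intended target with everything a blocker removes.

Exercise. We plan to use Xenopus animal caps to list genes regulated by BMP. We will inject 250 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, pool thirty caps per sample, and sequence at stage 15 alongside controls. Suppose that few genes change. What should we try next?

Solution. More RNA is tempting, but our list is defined by one blocker, so anything else it inhibits will contribute genes. The receptor corresponds to the competitor, and Activin/Nodal–Smad2 signalling to the nonspecific binding. Smad2 targets could be listed as BMP targets.

This receptor can suppress Smad2 while BMP is only partly blocked, probably because the pathways share ligands and receptor partners. Retinal genes are suspect, since dual blockade promotes retina in cap grafts. (It can repress eye-field genes in adherent human embryonic stem cells, so other systems need their own comparison.)

Reports are mixed, so check your caps. Inject 0, 30, 60, 125, 250 and 500 pg per cell, and blot for phospho-Smad1/5/8 and phospho-Smad2 at stage 15. Sequence at the strongest BMP inhibition that leaves phospho-Smad2 within control variation. If no dose qualifies, change reagents or label the list as responses to dual inhibition.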